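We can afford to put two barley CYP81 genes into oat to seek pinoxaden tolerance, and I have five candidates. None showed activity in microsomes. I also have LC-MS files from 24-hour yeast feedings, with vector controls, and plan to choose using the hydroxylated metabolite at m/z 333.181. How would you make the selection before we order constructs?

The 24-hour feeding matters most here. By then, the benzylic alcohol may have drained entirely into the acid, which yeast's aldehyde reductases will not recover. Search first at m/z 347.160, the de-esterified parent plus 29.974, keeping 333.181 and the aldehyde at 331.165 alongside it. Advance genes whose acid exceeds the vector control and is verified by fragmentation, even with negative microsomes. Either assay can overlook activity, so discard candidates only when both lack all three products. The oat plants must then show whether turnover gives tolerance.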